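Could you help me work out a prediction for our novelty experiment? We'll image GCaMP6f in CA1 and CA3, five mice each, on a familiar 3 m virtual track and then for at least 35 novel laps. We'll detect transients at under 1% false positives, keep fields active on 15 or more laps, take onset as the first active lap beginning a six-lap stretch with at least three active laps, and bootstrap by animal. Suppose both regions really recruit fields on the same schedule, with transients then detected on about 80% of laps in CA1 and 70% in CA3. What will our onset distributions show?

If I imagine this experiment wrongly concluding that CA3 recruits later, I have to look at missed transients, because neither the false-positive limit nor the animal bootstrap can see them. So I want to know how much delay those misses could create.

My first suspect is the three-of-six rule. Treating laps as independent, once I see an active lap I need at least two more among the next five. That happens about 99% of the time at 80% detection and 97% at 70%, so the rule barely separates the regions. Most of the delay comes from waiting for the first detected transient, which averages 0.25 laps in CA1 and 0.43 in CA3. Including the occasional failed window, I get roughly 0.3 and 0.55 laps. To manufacture a gap of a couple of laps, CA3 detection would have to fall below about 50%, or its misses would have to come in long runs, and nothing here suggests either.

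Then I wonder about the 15-lap requirement. Collecting 15 active laps takes about 19 laps in CA1 and 21 in CA3, so a 35-lap session loses fields starting after roughly lap 17 and lap 15, respectively. That trims CA3's late tail slightly more, working against its detection delay. It would matter if much of the recruitment happened mid-session, but I expect most new fields to appear early.

I therefore predict closely overlapping onset distributions, with CA3 lagging by only about a quarter to a third of a lap and medians that are equal or at most one lap apart. About 79% of CA1 fields and 68% of CA3 fields will be assigned their true onset lap, so if half really start on lap 1, I would see roughly 40% against 34% there, with the cumulative curves largely converging over the next few laps. A separation of several laps would not be explained by these detection rates.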